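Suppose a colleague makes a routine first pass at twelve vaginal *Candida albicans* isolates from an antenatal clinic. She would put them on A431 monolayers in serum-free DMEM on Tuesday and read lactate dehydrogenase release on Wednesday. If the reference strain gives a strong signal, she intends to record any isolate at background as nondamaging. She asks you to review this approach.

Her only positive control forms hyphae in shaken, serum-free DMEM, where vaginal isolates can fail to. Its success cannot validate their negatives. Most filament in buffered RPMI-1640, although better damage detection there is unproven.

Cells permitting, she should start with serum-free, phenol red-free RPMI, using one yeast per 100 cells for 24 hours. One plate should compare both media using four isolates and the reference, with a higher dose too, and uninfected and lysed controls per medium. She should withhold the label "nondamaging" for now, and switch if only RPMI reveals damage.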